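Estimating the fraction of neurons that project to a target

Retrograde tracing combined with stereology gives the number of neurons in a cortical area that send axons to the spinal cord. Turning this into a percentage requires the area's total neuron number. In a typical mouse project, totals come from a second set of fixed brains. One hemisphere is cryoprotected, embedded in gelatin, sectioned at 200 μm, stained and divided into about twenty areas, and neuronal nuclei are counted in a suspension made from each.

Calibrate the suspension counts against the unsectioned opposite hemisphere before calculating any percentage. Dissect that cortex whole, keeping the same outer limits and white matter treatment, and count its nuclei. For each animal, divide this total by the sum of the regional nuclear counts to obtain F. Multiply the animal's regional neuron numbers by F, average across animals, and use the result as the denominator. Leave the stereological tracer counts as they are.

The reason is that sectioning and microdissection can remove a quarter or more of the nuclei without visible sign. Only the denominator suffers this loss, so an uncorrected projection fraction can be about 1.4 times its true value.

F should be similar between animals, and intact totals should agree with independent counts of identically defined cortex. The procedure presumes symmetric hemispheres and proportionally equal loss among areas and cell types.

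Where no hemisphere was spared, a comparable workflow may borrow F ≈ 1.4, with the result labeled accordingly. Support for this figure is narrow, so allow at least 1.25-1.6 until paired hemispheres have been measured locally.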